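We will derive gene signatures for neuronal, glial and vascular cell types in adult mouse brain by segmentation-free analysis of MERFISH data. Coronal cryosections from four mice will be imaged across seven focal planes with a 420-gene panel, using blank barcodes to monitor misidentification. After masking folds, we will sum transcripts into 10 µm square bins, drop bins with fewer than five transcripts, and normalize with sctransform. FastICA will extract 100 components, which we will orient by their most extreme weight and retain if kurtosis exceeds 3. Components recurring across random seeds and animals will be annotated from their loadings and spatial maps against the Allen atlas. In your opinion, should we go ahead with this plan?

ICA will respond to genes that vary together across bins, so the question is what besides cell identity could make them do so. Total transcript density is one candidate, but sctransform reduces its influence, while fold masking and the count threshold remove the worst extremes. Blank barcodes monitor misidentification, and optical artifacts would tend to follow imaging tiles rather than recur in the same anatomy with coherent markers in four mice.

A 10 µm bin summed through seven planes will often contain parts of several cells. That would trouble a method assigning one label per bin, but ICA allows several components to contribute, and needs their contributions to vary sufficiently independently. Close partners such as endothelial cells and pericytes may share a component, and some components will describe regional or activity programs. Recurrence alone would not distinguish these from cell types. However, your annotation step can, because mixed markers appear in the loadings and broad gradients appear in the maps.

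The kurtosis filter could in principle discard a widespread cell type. A few strong markers should give enough of a tail to pass, however. What else would pass? A component dominated by one abundant gene would have very high kurtosis and recur across animals, without being a signature. The untested assumption is that bins holding cell fragments, with as few as five transcripts, show enough co-occurrence to link a type's genes.

The width at which this fails cannot be worked out from the protocol. Limited experimental evidence from similar brain data indicates that 10 µm bins yield many components of only one to three genes, whereas bins near 40 µm recover even scattered cell types as multigene signatures. The exact limit probably varies with panel and detection efficiency.

I would therefore use 40 µm bins. On one section, I would first compare 10, 20, 40 and 60 µm, counting genes with loading |z| ≥ 3 per component, to confirm that 40 µm sits safely above the rise in single-gene components.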